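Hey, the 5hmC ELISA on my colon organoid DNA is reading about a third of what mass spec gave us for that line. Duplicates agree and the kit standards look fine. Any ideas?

Most likely it's calibration. ELISA response depends on how 5hmC is spaced in the DNA, so kit standards often disagree with mass spec, and colon cultures can sit near the detection floor. I'd trust the mass spec.

The quickest check is to run the actual mass spec DNA beside your prep at two or three input amounts.

- If both read proportionally low, it's kit bias. Use that DNA as a reference on each plate. In duplex DNA, an antibody can also miss 5hmC opposite unmodified C. Yours may not, but if the kit accepts single strands, denature samples and standards and see whether the gap narrows.
- If signals barely clear the blank or don't scale, check loading. Treat with RNase, quantify by Qubit and adjust input within the kit's range.
- If only yours is low at equal loading, it may be real, since passage, differentiation and vitamin C all shift 5hmC.

For absolute numbers, send the current prep for mass spec.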